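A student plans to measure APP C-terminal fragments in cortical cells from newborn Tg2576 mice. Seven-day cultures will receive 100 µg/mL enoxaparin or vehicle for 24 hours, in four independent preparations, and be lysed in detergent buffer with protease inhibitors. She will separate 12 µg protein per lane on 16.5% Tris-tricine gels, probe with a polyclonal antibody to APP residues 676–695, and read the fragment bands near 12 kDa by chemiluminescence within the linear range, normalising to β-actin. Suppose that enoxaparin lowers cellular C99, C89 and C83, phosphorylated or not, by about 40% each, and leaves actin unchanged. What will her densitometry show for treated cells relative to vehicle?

Residues 676–695 form the extreme C-terminus of APP695, which C99, C89 and C83 all retain. The antibody should therefore detect all three, and a 16.5% Tris-tricine gel suits their size. The main phosphorylation site, Thr668, lies outside the epitope, so phosphorylation there should shift mobility without appreciably changing recognition.

One possible concern is that bands assigned by size and polyclonal staining might include an unrelated protein. An unchanged contaminant would dilute the effect: if it supplied half the vehicle signal, a true 40% fall would appear as 20%. That would require a strong cross-reacting band at just this position, which is unlikely in cells overexpressing Swedish mutant APP and probed with an antibody to a defined APP peptide. Related APLP fragments could contribute some signal, but they are present only at endogenous levels. The APP intracellular domain also carries the epitope, but it is smaller and rapidly degraded.

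The fragments could also be confused with one another, since phosphorylated forms of a shorter fragment can run close to a longer one. This would matter if enoxaparin affected them differently. Here every species falls by the same proportion, so any mixture of them also falls by that proportion, whichever label the band receives. Similarly, differences in transfer efficiency between fragments apply to both treatment groups and cancel in the ratio.

With actin unchanged and detection in the linear range, her densitometry should show the actin-normalised fragment bands at about 60% of vehicle, a decrease of roughly 40%. This should hold for each resolved band and for their sum. The cluster near 12 kDa will look uniformly fainter, with no systematic change in the ratios of β- to α-cleaved or phosphorylated to unphosphorylated fragments.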